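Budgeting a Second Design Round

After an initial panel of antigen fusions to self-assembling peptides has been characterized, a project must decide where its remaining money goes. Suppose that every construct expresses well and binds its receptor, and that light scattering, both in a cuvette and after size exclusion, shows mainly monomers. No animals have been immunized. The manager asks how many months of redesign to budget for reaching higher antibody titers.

Nothing measured so far shows that redesign is needed. Fusions with no detectable assembly can already be considerably better immunogens than their parent antigen. Fund an immunization first, comparing existing constructs with the otherwise identical unfused protein under the same dose and adjuvant, and make redesign conditional on titers and neutralization. If places are scarce, give preference to reproducibly slower receptor dissociation or greater lymph node persistence at three days. These signs may expose differences that light scattering misses, but they are too poorly validated to replace the animal result.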